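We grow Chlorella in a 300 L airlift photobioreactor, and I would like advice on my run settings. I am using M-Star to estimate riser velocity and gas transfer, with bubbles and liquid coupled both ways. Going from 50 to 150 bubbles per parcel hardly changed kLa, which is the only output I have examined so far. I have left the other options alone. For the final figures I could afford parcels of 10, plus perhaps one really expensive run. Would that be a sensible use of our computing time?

Change the third-law coupling exponent before spending anything on smaller parcels. M-Star has used 0.5 as its default, meaning that a parcel's force on the medium grows only as the square root of its bubble count. Expect riser flow to be around half of what it should be with 50 per parcel, and still about a third too low with 10. Your steady kLa cannot rule this out, since a slower loop holds bubbles longer and keeps their total area up.

1. Check the exponent in your installation and enter 1, so that every bubble's force counts. At 300 L, this should bring back the velocity of individual tracking.

2. Rerun with parcels of 50, which should still be several times faster than following every bubble. Much larger parcels save little extra time and distort kLa more.

3. Spend the expensive run on one bubble per parcel, and judge agreement on averaged velocity, on holdup and on kLa in turn.

4. Confirm that the surface stays stable and no local gas fraction exceeds one. This matters most if you move to production scale, where full coupling can destabilise the calculation.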